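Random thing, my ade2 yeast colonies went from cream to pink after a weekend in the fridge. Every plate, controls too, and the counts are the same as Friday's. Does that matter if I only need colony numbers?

No, it doesn't matter for colony numbers, and your counts are fine to use. Turning pink is normal for ade2 strains. Once the cells have used up the adenine in the plate, they switch on their own adenine pathway, which stalls at the missing Ade2 step. The intermediate that builds up is converted into a red pigment in the vacuole.

The colour takes time to develop and often deepens in the cold, which is why people doing red and white colony assays deliberately put their plates in the fridge for a few days. Seeing it on every plate, controls included, with the same counts as Friday is just what you'd expect.

You may spot the odd colony that stays white. These are usually petites, which tend to be small, or cells that have picked up another mutation in the adenine pathway. Count them along with the rest, but pick a typical pink one if you're starting a new culture.

There's no need to change anything for the next batch. If you'd prefer cream colonies, add about 40 mg per litre of extra adenine to the medium, which also helps ade2 strains grow a little better. Otherwise, the pink can be handy, as it makes colonies easier to see against the agar when you're counting by eye or from a photograph.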